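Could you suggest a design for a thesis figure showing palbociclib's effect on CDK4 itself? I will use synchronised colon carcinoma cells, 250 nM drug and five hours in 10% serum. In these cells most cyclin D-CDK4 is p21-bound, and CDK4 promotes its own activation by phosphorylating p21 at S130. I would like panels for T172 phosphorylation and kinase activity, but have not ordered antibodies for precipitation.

Your reasoning starts from the majority form of a complex, and it is tempting to let that form speak for the whole. But majorities are measured under particular conditions. An intervention that affects binding partners can make a minor form important, and a prediction about the old majority then fails for the total.

Interrupting the S130 feedback suggests less activation of p21-bound CDK4. A cyclin antibody also recovers p21-free kinase, however, so expecting the same decline there could leave you with a figure that seems to show drug failure.

In practice, cyclin D1 precipitates lose neither T172 phosphorylation nor activity at a dose that suppresses cellular pRb phosphorylation. Both decrease in p21 precipitates. Treatment probably leaves the active complexes free of p21, though how it would do so is unproven.

Order antibodies against cyclin D1, cyclin D3 and p21, and use all three on every lysate. Blot each precipitate for CDK4, cyclin and p21. Give activity per recovered CDK4, and divide the most acidic CDK4 spot on two-dimensional gels by total CDK4. Show recovery as well, because ratios conceal redistribution. Make whole-lysate phospho-T826 over total pRb your first panel, since washed beads reveal only what the kinase can do without the drug.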